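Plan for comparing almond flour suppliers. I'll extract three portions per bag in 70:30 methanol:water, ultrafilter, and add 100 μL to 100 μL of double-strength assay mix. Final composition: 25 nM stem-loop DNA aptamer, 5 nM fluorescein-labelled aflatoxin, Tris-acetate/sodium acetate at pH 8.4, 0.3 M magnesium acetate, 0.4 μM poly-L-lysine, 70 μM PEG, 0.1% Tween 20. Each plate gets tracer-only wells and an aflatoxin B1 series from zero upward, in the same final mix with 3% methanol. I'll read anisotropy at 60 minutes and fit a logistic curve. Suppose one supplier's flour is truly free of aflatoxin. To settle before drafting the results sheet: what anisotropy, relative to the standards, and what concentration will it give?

Let's put the two kinds of well side by side. Ultrafiltration does not remove methanol, so 100 μL of 70% extract in 200 μL gives us 35% methanol, roughly 9 M. Our standards contain 3%, about a twelfth as much.

Does that matter? High anisotropy requires the small tracer to sit in a slowly tumbling aptamer complex. Binding depends on a folded pocket and on stacking of the hydrophobic toxin, and 35% methanol weakens stacking while making free aflatoxin more comfortable in solution. We have little reserve at 25 nM aptamer. With an illustrative dissociation constant of 25 nM, about half the tracer is bound, and a tenfold weakening leaves about 9%. That costs only about 6 kJ/mol, quite plausible for this solvent change, and removes some four fifths of the binding signal. Magnesium supports folding but cannot restore the hydrophobic attraction.

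Could anything push the other way? Viscosity rises roughly 1.5-fold, but that would lift free tracer only from perhaps 0.03 to 0.045, probably much less than the signal lost. Methanol could also promote aggregation of DNA with magnesium and polylysine, but that raises anisotropy substantially only if tracer remains attached. Loss of binding is likelier to dominate.

So we expect the clean flour to read well below the zero standard, probably approaching the tracer-only wells. The curve will interpret this as displacement and return a falsely high aflatoxin concentration, possibly above range. We cannot predict the exact number, and all three portions could agree on it.

Before comparing suppliers, we should dilute the extract about twelvefold before mixing, giving 3% final methanol, or evaporate and reconstitute it if dilution costs too much sensitivity. We should then confirm that extraction solvent and known clean flour, processed identically, match the zero standard, and that spiked flour gives acceptable recovery.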